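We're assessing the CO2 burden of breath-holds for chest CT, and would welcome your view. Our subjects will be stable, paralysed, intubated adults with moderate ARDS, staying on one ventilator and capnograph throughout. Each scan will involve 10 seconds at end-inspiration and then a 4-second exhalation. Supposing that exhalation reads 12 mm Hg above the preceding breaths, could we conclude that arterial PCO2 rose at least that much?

A change of equipment could produce a step, but you use the same devices throughout.

You are, though, inferring a change in a source from a change in its proxy. That requires the offset between them to stay put, and stopping a cycling system can alter the offset itself.

Ordinary breaths in ARDS read about 11 mm Hg below arterial. During your scan, lung gas probably evens out and moves towards venous PCO2, and sluggish regions then have time to empty. You would be reporting mostly a vanished gap as CO2 retention.

Don't model that gap as constant dead-space dilution. On the limited evidence available, this hold and exhalation give a reading 1–2 mm Hg above pre-hold PaCO2 (SD about 3), so a jump of 12 is about what the starting arterial value already predicts. To measure retention, draw arterial blood just before the hold and again just after it, and compare those.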